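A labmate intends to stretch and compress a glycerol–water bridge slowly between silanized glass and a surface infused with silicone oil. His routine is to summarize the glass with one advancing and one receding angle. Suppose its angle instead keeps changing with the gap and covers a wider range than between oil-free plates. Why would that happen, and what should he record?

His two-number summary will not work. Oil crosses to the glass without lubricating it: the range widens, the plateaus vanish, and the infused end does most of the sliding. The cause is unsettled. An oil ridge may pin the edge, or a cloaking film may lower surface tension so that existing pinning spans more angles, while sliding opposite keeps the plateaus out of reach. Both could contribute. Following each end captures this behavior, though its predictions await comparison with dry-angle ones. He should record angle and contact radius at both ends with oil present.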